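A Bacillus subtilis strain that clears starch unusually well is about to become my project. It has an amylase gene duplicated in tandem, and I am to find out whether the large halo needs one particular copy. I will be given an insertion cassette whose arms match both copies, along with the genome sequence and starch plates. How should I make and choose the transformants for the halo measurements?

The important choice is to select clones by where the cassette sits. Picking lots of colonies and trusting chance to supply both mutants would leave unchanged halos uninterpretable.

In pneumococcus, at a duplication with a strongly transcribed junction, such a cassette can appear in the first copy in all transformants while the phenotype stays intact. The cause of that bias hasn't been worked out. For Bacillus it is only a risk, but checking takes just two or three PCRs per clone.

First, I will set up several independent transformations. A starting recipe meant to favor single insertions is six tenfold serial dilutions of donor DNA, with 10 μl of each transformed. I will collect about a dozen colonies in all, using the lowest concentration that produces them.

Next, I will run a PCR specific to each copy's position and another across the junction, with the parent alongside. I will keep only clones with one disrupted copy and a surviving junction, since losing the duplication could change the halo by itself.

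Should a needed class be absent, I will try placing one arm in DNA found only beside that copy. It is a sensible first attempt with no guarantee, and it won't rescue a toxic insertion.

Should the second copy stay out of reach, I can test it indirectly using GFP plasmids with no promoter, the amylase promoter, or the junction plus that promoter. I would grow triplicates to an OD660 of 0.5, suspend the cells from 1 ml in 200 μl of PBS, and read fluorescence, checking whether the junction construct slows growth. Higher junction fluorescence would implicate that copy but leave its necessity open.

I will measure halos only after mapping, compare independent clones of each class I recover, and claim redundancy only if both classes keep the large halo.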